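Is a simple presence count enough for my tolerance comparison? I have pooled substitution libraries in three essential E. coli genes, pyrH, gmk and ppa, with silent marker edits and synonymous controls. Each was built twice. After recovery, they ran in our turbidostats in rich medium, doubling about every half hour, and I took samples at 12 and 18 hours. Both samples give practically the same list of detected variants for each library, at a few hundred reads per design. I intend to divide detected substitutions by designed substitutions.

Your samples were taken after roughly 24 and 36 generations of continuous growth, and they contain the same variants. That makes your planned count appropriate.

Presence misleads when libraries are sequenced fresh from editing and recovery. Cells with a broken essential gene can still be around then, probably thanks to spare enzyme, and they vanish faster for some genes than for others. The remedy is to grow them until detection stops falling in every library. Yours are already stable across about a dozen generations, so there is no reason to set up more cultures.

Go ahead with the data you have.

1. Use the 18-hour sample for all three genes, and keep depth per design comparable, subsampling reads if necessary.
2. Accept a read only if it contains the substitution together with its silent markers. This keeps most sequencing errors from being counted as variants.
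3. Calculate the fraction of synonymous controls detected in each library. Report this as a guide to coverage, because a design that was never introduced is also absent.
4. Apply the same presence threshold throughout, such as ten reads.
5. Divide the number of substitutions present by the number designed for each gene.
6. Compare the two independent builds. Do not rank genes whose difference is no larger than the disagreement between builds.
7. Check that substitutions at known catalytic residues are mostly missing. If an unexpected one remains, remake it as a single strain before claiming that it works.

Describe the result as the fraction of substitutions that persist during competitive growth in your strain and medium, and give the number of generations. Very slow but viable mutants may have washed out before your first sample, so absence does not prove that a particular substitution is lethal. Your fractions need no adjustment for lingering defective cells.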